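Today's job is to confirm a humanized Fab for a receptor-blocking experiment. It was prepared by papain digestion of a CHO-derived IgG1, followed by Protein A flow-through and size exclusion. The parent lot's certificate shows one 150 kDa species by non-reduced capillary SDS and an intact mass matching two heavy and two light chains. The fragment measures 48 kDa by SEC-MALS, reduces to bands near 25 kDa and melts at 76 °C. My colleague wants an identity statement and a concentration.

Is there any reason to distrust the ordinary reading? These measurements are ambiguous when a Fab is made by co-expressing Fd and light chain. Some humanized heavy chains then escape BiP and are secreted as disulfide-linked homodimers with a Fab-like size, gel pattern and melting temperature. I would also hesitate over a digest of uncharacterized IgG, which might have contained heavy-chain dimers.

This fragment, though, was cut from IgG whose assembly was verified. A full-length heavy-chain homodimer would have run near 100 kDa, and the certificate shows only the 150 kDa antibody with the correct intact mass. Each arm already had its light chain, and papain simply released those arms. There is no source of Fd homodimer here, so I need no heavy-chain-only transfection or extra pairing analysis.

I will follow the normal routine.

1. I will inspect the non-reduced gel for undigested IgG, larger partial digestion products and signs of overdigestion, since those are the plausible contaminants.

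2. I will check the preparation record to see that the papain was removed or inactivated and that the Protein A column had enough capacity. Fc is close to Fab in size, so its removal depends on that column.

3. I will integrate the SEC trace and record the main-peak and aggregate percentages.

4. I will measure absorbance at 280 nm against a buffer blank. Dividing by the path length and the Fab's own molar extinction coefficient, and correcting for any dilution, gives the molar concentration.

5. I will run our usual receptor-binding check to make sure that digestion and handling preserved activity.

If those are satisfactory, I will report the material as Fab, cite the parent lot's certificate, and hand it over with the measured concentration.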